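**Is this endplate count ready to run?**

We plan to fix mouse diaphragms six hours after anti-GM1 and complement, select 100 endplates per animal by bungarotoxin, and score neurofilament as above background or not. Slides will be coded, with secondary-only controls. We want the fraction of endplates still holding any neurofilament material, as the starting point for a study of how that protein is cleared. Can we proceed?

**Best answer**

This resembles a risky design, in which a persistent label is read after its carrier has had time to fall apart. Such labels exaggerate survival. In this model, broken neurofilament can still stain at six hours, so a positive count would pass damaged terminals as healthy.

That mistake needs an inference from staining to intactness, though, and you aren't making one. You want to know where the material remains. A continuous branch and a scatter of fragments both correctly answer yes, so fragmentation cannot make your count wrong.

Go ahead as written. Set the threshold from your controls, keep it constant across coded slides, and report each animal's percentage of endplates containing detectable neurofilament.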